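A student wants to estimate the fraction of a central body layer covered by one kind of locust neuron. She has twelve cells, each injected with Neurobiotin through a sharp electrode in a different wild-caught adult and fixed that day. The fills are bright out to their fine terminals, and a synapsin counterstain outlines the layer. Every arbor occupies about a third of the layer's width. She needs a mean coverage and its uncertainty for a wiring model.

Every measured arbor reflects normal anatomy, any effect of the labeling on growth, and individual and measurement variation. Write the coverage of cell i, its arbor width divided by layer width, as c(i) = m + b + e(i). Here m is normal coverage, b is a shared growth effect, and e(i) is independent variation with a mean of zero.

Averaging n cells shrinks the variation but leaves b untouched, so the mean approaches m + b. This matters when all cells come from one genetic driver line, which can apparently truncate the arbors it labels. Separating m from b then requires an independent source.

These locusts, however, were caught wild, and the tracer entered neurons that had already grown. No driver was present during development, so b is zero. The bright terminals also argue against incomplete filling.

The ordinary estimate therefore holds. She should average the twelve ratios and calculate the standard error as s/√12, where s is their sample standard deviation. The 95% confidence interval is the mean plus or minus 2.20 standard errors. She can model the partial coverage as measured.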